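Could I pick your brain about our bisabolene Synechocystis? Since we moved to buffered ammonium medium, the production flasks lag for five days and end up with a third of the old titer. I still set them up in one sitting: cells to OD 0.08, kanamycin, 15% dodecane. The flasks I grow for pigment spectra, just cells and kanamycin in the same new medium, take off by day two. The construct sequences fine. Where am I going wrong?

The likeliest problem is adding dodecane while the cells are still very dilute in ammonium. Your pigment flasks show that the medium and kanamycin support growth, which leaves the overlay as the obvious difference. Next time, grow to OD730 around 0.5 before adding it, and use 5 to 10%. Bisabolene is not very volatile, so waiting should cost little.

These are the causes I would consider, in order:

1. Ammonium and the overlay are tolerable separately but stressful together. Ammonia sensitises photosystem II to light damage, and a thin culture has little self-shading. Besides delaying the overlay, try starting at OD 0.2 to 0.3 and halving the light for two days. Keep the pH near 7.5 to limit free ammonia.
2. The dodecane has picked up something inhibitory, particularly if the bottle changed around the same time. Try a fresh, high-purity lot, sterilised through a PTFE filter.
3. The pigment flasks get an easier start. If they receive more cells, less light or looser closures, copy those conditions for production.

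One experiment should separate these. Split a single starter into duplicate ammonium flasks at OD 0.08 with no overlay, your current dodecane immediately, fresh dodecane immediately, or current dodecane at OD 0.5. Include the old medium with current dodecane added immediately, and keep every overlay at 15% for this test.

You should see the lag by day three. If both lots delay growth only in ammonium, it is the combination, and the late addition tells you whether timing cures it. If only the current lot causes a lag, replace it. If even the flasks without overlay lag, look at inoculum and light.

Compare titers at similar biomass as well as on the same day, since five lost days could explain much of the shortfall. Should growth recover but titer stay low, check for late acidification or ammonium exhaustion and feed 2 to 3 mM as needed. Failing that, build biomass in the old medium and transfer it into ammonium for production.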